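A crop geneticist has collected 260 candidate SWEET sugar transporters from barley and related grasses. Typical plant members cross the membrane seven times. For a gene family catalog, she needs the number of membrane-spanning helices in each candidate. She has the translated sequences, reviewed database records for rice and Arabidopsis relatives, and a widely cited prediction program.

The program's reputation says little about its performance on SWEETs. General accuracy is averaged over dissimilar proteins, whereas a helix overlooked in one SWEET may be overlooked in most of its relatives. Using homolog profiles does not remove that risk.

She should first assemble well-characterized members of each major clade. After trimming any transit or signal peptides, and fixing the new N-terminus as non-cytosolic where a signal peptide was cut, she should run several different algorithms. Each tool's accuracy is the number of reference proteins it gets right divided by the number tested.

The catalog should use curated counts where available and a consensus elsewhere. For the consensus, tools vote on each residue with their accuracies as weights, while experimental topology from close homologs votes with a weight of about 20. The vote shares then constrain a topology hidden Markov model. Any result other than seven needs inspection.

The evidence for this advice comes from GPCRs and older software, and it varies between laboratories. Her reference proteins will show how far it applies to plant transporters.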